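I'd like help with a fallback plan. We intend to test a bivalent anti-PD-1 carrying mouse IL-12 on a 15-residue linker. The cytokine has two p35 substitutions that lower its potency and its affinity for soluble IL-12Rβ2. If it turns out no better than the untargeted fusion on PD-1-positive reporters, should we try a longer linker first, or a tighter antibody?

Both options assume that the cytokine needs help attaching, which you are inferring from a receptor subunit in solution. Stripped-down mixtures lose the support of partners and membranes, so they often underreport binding. Trimers of the scaffold protein gephyrin, for instance, form no stable complex with a truncated partner, collybistin, in plain buffer, but do when brain lipids are added.

On a cell, your support probably comes from IL-12Rβ1 catching p40. A p35 mutant can stay well bound and gain next to nothing from targeting, so you could spend months improving a redundant anchor.

I would first check the mutant, since it should have lost binding to cells with the whole receptor. Stain such cells with 10 pM to 1 µM of tagged cytokine lacking the antibody, alongside wild type, and subtract receptor-negative background. If it binds normally, move to the p40 interface and seek much weaker cell binding with signalling preserved at high doses. The precedent is narrow, so repeat your targeted-versus-control comparison with the replacement.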